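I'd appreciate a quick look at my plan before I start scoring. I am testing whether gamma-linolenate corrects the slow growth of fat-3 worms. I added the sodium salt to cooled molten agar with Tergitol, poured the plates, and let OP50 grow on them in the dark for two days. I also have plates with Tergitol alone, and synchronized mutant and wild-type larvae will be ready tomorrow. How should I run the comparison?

Go ahead with the plates you have. Chemical form is a concern when a fatty acid is mixed into bacteria just before seeding. There, the free acid and probably its salt can give a false negative, so the methyl ester is preferred. You have cast the salt into agar with detergent and grown the lawn on it. That is a separate, established method in which the bacteria incorporate the fatty acid as they grow, and it needs no change of reagent.

Place equal numbers of larvae of each genotype on supplemented and detergent-only plates. Keep them together at 20°C, away from light, and have a colleague code the lids. When the wild-type controls reach adulthood, score the adult fraction on every plate. Repeat with independent batches, comparing supplemented and control mutants within each batch.

The wild type will show you how complete any rescue is. As usual, collect some washed worms for fatty acid analysis to confirm uptake. Faster growth would mean that gamma-linolenate, or something made from it, relieves the defect.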